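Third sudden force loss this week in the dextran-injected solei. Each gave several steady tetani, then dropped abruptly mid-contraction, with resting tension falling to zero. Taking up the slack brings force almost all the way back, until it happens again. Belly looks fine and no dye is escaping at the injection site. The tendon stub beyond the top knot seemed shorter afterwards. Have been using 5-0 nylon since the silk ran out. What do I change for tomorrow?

Change the suture, because the top knot is almost certainly slipping. Nylon monofilament grips wet tendon poorly, and the shrinking stub, lost resting tension and recovery on taking up slack all fit. Injection damage wouldn't recover that way.

1. Borrow some 5-0 or 6-0 braided silk, or use braided polyester, and replace the ties at both ends.
2. Tie a surgeon's knot with two extra throws on the tendon close to the muscle, without catching fibers. Fold the stub back and tie it again.
3. Leave the tendons long, and keep a chip of bone as a stopper if you can, especially at the short proximal end.
4. If nylon is all you have, tie behind bone, or use a small tendon clamp or foil clip. A speck of cyanoacrylate on the blotted knot and stub also helps, kept well away from fibers.
5. Before injecting, photograph the stub, give three to five maximal tetani, and confirm that its length and resting tension hold. If tension drops with the stub unchanged, check the loop at the transducer hook.

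If one slips again, retie it and find optimal length afresh, since taking up slack just lets it pull through further. This week's recordings are probably usable up to the first slip, provided resting tension was steady.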